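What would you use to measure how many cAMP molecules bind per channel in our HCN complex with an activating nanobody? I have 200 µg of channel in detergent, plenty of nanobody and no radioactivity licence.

I would use equilibrium microdialysis with unlabelled cAMP, quantified by LC-MS. It counts molecules directly, whereas a nanobody can change a fluorescent probe's brightness. Assuming about 100 kDa per subunit, you have only 2 nmol of sites, so keep volumes small.

1. Denature about 10 µg and assay the extract for cAMP, which can copurify with HCN. Reserve another 10 to 20 µg for amino acid analysis, since any error in channel concentration carries straight into the answer.

2. Rehearse without channel, using the same detergent buffer and a membrane with a 3.5 kDa cutoff, to establish recovery and equilibration time. Include a nanobody-only control.

3. Preincubate the channel with 10 µM cAMP for 30 minutes before adding nanobody. Added first, an activating nanobody might close empty pockets and slow cAMP entry, even if it binds far from them. Load 50 µL of channel at 5 µM subunits, about 25 µg per chamber, with or without 15 µM nanobody. Use the same channel stock for both.

4. Dialyse one pair to about 5 µM free cAMP, typically overnight. Full occupancy would give about 10 µM total on the protein side.

5. Extract equal volumes from both sides with cold acetonitrile containing isotope-labelled cAMP, which is non-radioactive if you choose carbon-13. Subtract free from total cAMP and divide by the tetramer concentration, correcting for volume changes.

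6. Run the remaining two pairs at about 10 µM free cAMP, leaving one longer, to check saturation and equilibrium. Much higher concentrations bury the bound signal in free ligand.

Expect up to four per tetramer. A low count in both samples suggests inactive protein, incomplete saturation or a concentration error. If your complex was already assembled without cAMP and reads low, slow entry is only one possibility, so check whether longer dialysis or adding cAMP first restores the count. Distinguishing three from four will probably need further replicates.

Without LC-MS, HPLC with detection at 260 nm works at these concentrations. Titration with 8-NBD-cAMP is better for comparing affinities cheaply, but gives stoichiometry only when sites are well above the dissociation constant, and you should use the breakpoint rather than the plateau height. I would skip ITC, which would consume everything in one marginal run.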